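Dear colleague,

Whenever a measurement responds to two things, a difference in one can be mistaken for a difference in the other. Legume protein gels made with calcium can trap air, and setting them with heat enlarges the bubbles. They then squash more easily, probably because of the voids, and get blamed for having a weak protein network. The number is real, but its explanation may be wrong. Now to your plan.

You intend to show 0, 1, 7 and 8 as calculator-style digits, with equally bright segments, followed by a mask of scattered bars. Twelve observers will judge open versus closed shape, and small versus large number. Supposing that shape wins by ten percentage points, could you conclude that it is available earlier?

Your accuracy, like gel hardness, has a second input. Processing corresponds to network strength, and uneven visibility to the bubbles, although yours could raise the score. With so few segments, 1 and 7 may disappear most often, making "open" a profitable guess. Magnitude separates them. If open digits are seen 20% of the time and closed ones 60%, always guessing "open" yields 80% against magnitude's 70%, with no processing difference.

So you couldn't conclude it, even though both tasks use the same displays. Pilot present/absent detection first, with half the trials blank, and compare each digit's d′ within observers at intermediate delays. Adjust brightness digit by digit, retest, and hold the settings constant across tasks. An advantage due to this guessing should then shrink.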